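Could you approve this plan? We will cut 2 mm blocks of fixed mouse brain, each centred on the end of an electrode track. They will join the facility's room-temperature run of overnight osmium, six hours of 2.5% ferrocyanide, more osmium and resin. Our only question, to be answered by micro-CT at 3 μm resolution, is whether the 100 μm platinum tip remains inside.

You have a thick sample entering a bath that reaches its outside well before its middle. Where such a bath removes stain, brightness comes to depend on depth. Ferrocyanide can leach osmium from the rim while leaving the core undertreated, so anyone tracing membranes would need a validated schedule or a timing test comparing edge and centre.

For that to mislead you, however, your signal would have to come from the stain. Yours comes from solid platinum, which absorbs X-rays far more strongly than tissue at any level of staining. The tip will also lie deep inside, and six hours is well short of the exposures associated with disintegration. Your blocks may stain unevenly, but that can neither hide a tip nor create one. Keep the six-hour bath, embed with the rest of the batch, and scan.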